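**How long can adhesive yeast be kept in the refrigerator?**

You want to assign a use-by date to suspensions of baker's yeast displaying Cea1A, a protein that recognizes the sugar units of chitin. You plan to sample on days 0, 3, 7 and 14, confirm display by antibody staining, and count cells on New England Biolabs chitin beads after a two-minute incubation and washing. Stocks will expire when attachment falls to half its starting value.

**Likely trouble:** The starting value will be background. Even with confirmed display, Cea1A yeast do not adhere specifically to these beads in a quick test unless the beads have been partially digested with chitinase. Halving a background count tells you nothing about shelf life.

**Remedy:** Digest the beads, which makes binding efficient, and settle their preparation before day 0.

1. Use a *Trichoderma viride* mixture of endo- and exochitinases. As provisional settings, try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
2. Rinse off the soluble products so that they cannot compete for the protein.
3. Test fresh displaying and non-displaying cells on each digest and on untreated beads, in SC-4 yeast medium containing 10 mM CaCl₂.
4. Score attached cells per bead across ten fields. Cea1A also sticks cells together, so exclude those merely caught in clumps.
5. Choose a digest with strong attachment and low control counts, and prepare beads identically for every sampling day.

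Subtract the non-displaying count at each age, and set the expiry date from the decline on digested beads.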